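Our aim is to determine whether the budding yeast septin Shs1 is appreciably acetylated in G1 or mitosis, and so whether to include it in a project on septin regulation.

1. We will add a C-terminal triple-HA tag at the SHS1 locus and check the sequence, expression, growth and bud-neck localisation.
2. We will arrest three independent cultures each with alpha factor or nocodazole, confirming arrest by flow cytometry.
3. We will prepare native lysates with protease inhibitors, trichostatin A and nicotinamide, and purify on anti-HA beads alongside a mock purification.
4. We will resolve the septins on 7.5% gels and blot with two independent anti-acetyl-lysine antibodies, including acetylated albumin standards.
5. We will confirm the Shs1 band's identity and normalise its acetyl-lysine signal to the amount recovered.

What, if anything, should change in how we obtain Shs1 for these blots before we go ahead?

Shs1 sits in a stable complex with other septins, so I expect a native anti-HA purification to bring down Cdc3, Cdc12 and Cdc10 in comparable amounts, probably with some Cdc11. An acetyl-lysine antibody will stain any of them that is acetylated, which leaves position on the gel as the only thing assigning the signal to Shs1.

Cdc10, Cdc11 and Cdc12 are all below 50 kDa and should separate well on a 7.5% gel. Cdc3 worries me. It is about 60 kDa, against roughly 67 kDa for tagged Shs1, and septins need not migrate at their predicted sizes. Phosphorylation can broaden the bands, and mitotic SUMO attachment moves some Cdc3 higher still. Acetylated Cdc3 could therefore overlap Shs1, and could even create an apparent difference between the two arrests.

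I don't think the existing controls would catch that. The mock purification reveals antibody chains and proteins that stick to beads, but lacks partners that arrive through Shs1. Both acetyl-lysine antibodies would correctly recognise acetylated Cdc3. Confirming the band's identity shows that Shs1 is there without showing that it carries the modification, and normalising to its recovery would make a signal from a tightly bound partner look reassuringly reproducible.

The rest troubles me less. The inhibitors protect acetyl groups during lysis, and the standards show that detection works. Both, however, assume that tagged Shs1 was acetylated normally in the first place. Would anything tell me if it wasn't? Even a small tag could disturb a tail that the modifying enzyme needs, while leaving growth and bud-neck localisation intact. With no untagged Shs1 on the blot, I would risk dropping the protein from the project because of my own construct.

That makes the copurifying partners useful, since any stable one can serve as the handle. I would leave the SHS1 locus alone and recover the native protein through Cdc11-GFP, keeping the gentle lysis and normalising the signal to the Shs1 recovered.

Untagged Shs1 may run closer to Cdc3, so I would first check separation from both Cdc3 and the bait on a silver-stained 7.5% gel. I would also blot a matching purification from shs1Δ cells under each arrest, where the assigned band and its acetyl-lysine signal should both be absent.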